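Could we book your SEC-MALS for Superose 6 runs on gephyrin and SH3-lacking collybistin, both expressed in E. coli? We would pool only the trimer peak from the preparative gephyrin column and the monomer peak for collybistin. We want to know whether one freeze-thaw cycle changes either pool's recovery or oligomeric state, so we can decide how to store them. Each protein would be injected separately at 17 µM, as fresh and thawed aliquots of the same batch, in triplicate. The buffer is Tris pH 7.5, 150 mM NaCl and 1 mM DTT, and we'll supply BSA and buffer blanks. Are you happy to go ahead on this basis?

Each thawed aliquot will be compared with fresh material from the same batch, in the same buffer and at the same nominal concentration. Differences in expression and purification therefore cancel, including the absence of eukaryotic modifications in E. coli. Because the proteins are injected separately, whether they bind each other has no bearing on the result.

Does selecting only the trimer and monomer peaks bias the comparison? It excludes the higher gephyrin oligomers present before purification, but these pools are what you intend to store, and a clean starting peak makes new species easier to see. If either pool re-equilibrates without freezing, the fresh runs will show that too.

Freezing itself can concentrate solutes and shift the pH of Tris, but those effects belong to the treatment you want to test. Once thawed, both samples run at the same temperature in the same mobile phase. Small differences in dissolved air or oxidized DTT should appear near the end of the run, well away from the proteins, and the blanks will help identify them.

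Could damage escape the readout? Large aggregates may be lost before reaching the detectors, leaving a normal mass for the surviving protein. You are also measuring recovery, however, so that loss would appear as a smaller integrated peak for the same injected volume. Dilution on the column may dissociate weak assemblies, but it acts equally on both samples, and persistent changes matter most for storage.

Is there enough signal? At 17 µM, both proteins should be around a milligram per milliliter or more, which is adequate for light scattering. Superose 6 suits a gephyrin trimer of roughly 250 kDa and leaves room for larger species. Collybistin will elute later with less resolution, but MALS gives its mass independently of elution position. BSA covers detector normalization, and triplicates show how large a change must be to exceed run-to-run scatter.

We are happy to take the booking on the basis you describe.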